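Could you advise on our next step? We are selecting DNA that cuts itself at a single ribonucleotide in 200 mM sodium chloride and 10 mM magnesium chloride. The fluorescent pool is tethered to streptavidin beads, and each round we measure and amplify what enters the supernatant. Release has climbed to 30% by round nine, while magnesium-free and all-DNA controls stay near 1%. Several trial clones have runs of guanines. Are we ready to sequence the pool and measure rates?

Yes, go ahead. Guanine runs would be a concern if you collected your product from a urea gel, where carried-over salt can let intact strands fold and run alongside the shorter, cleaved ones. You select and measure by release from beads, so gel mobility has played no part in your enrichment. Your controls support the ordinary reading, which is magnesium-dependent cleavage at the ribonucleotide. Sequence round nine, group the reads into families, and synthesize a representative of each. Then fit their release time courses, keeping the same controls alongside.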